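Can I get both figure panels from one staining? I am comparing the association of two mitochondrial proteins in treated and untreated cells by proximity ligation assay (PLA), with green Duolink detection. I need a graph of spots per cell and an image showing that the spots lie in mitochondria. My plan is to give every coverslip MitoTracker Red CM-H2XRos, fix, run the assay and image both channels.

**Best answer:** Use two sets of coverslips, because loading that dye before fixation can reduce the number of PLA spots. Equal staining may not cancel the loss, since uptake depends on membrane potential, which your treatment could change.

Seed both sets in parallel for each condition. Count spots per cell only on the dye-free set. Load the other with MitoTracker to show location and to check whether mitochondrial content differs, using immunofluorescence for content if potential changes. Evidence on the size of the loss is thin, so compare identically imaged stained and unstained coverslips in every condition before ever combining the readouts.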